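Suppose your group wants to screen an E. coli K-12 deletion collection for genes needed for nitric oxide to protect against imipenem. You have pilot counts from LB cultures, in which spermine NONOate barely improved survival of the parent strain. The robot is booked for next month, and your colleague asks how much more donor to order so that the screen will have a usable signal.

A quick calculation would treat dose as the limitation, and could commit the whole screen to conditions where mutants have almost no protection to lose. In LB, cells under NO apparently retain enough proton motive force for imipenem to kill them. A dose that does little there can spare most cells in minimal glucose.

So before ordering, rerun the parent at the pilot dose, growing and treating it in LB and in minimal salts with 0.4% glucose. Match aeration and exponential-phase density. Plate untreated, donor-only, imipenem-only and combined cultures before and after treatment. Divide the combined surviving fraction by the imipenem-only fraction and take log10. That is your screening window, provided imipenem kills well and the donor alone does not.

Add a nonlethal dose of the uncoupler CCCP, around 50 µM, with and without antibiotic, to show that you can detect protection. Check depolarization at 15 minutes with 1 µM DiSC3(5), using untreated and depolarized references for each medium.

If glucose opens the window, screen there. Track growth as well, because growth arrest remains a possible explanation.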